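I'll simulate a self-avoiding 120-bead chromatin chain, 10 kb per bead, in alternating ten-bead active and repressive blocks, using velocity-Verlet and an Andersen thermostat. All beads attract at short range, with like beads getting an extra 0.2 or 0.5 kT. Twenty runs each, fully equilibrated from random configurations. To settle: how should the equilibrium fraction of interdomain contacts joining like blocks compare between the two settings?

The fraction of interdomain contacts joining like blocks should be higher at 0.5 kT than at 0.2 kT.

Exchanging an unlike contact for a like one gains a Boltzmann factor of about 1.65 at 0.5 kT, against 1.22 at 0.2 kT. These preferences compound when ten-bead blocks meet through several contacts. For a rough illustration, five exchanged contacts give a weight of about 12, against 2.7. Chain connectivity and entropy oppose sorting, and adjacent unlike blocks always touch, so segregation will remain incomplete. The exact fractions depend on the general attraction and contact cutoff.

Could the Andersen collision frequency affect the comparison? It changes how quickly the chain diffuses and switches between folds, but the thermostat samples the same canonical distribution at any reasonable nonzero frequency. These runs are fully equilibrated and the quantity is an equilibrium average, so the answer is unaffected.

Calculate the fraction for each run, then compare the means with standard errors across the twenty runs. Expect a stronger chequerboard in the 0.5 kT contact map.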